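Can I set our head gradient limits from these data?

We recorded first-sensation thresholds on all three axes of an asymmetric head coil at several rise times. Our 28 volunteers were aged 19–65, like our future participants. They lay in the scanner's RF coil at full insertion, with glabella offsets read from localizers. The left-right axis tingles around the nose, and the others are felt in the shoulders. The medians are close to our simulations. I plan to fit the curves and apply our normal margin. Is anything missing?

Those localizers are the important detail, because they show that your thresholds belong to the deepest position people will occupy. Go ahead with your plan.

A left-right axis that stimulates the face causes trouble when its limit is borrowed from a bench setup with unverified head position, or from volunteers older than the people to be scanned. Its threshold can climb by roughly 20 mT/m per centimeter of footward displacement, and it also climbs with age. The scanner threshold can then be far lower than expected, even when simulations agree with the bench. You measured that axis directly, in the real setup and at the right ages, so you have no transfer error to correct.

For each axis, fit felt versus unfelt outcomes by logistic regression on amplitude and rise time, with age, offset and their rise-time interactions as covariates. Include anyone who felt nothing at maximum output. Evaluate the curves for your intended ages at full insertion, and apply your normal margin, remembering that half of people feel stimulation at the median.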